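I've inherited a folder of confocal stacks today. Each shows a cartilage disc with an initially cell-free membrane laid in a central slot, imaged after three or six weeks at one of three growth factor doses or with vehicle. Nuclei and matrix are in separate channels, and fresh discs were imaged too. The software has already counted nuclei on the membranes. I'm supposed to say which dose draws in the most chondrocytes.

A quick ranking could reward the dose that lets cartilage deteriorate most, since an eroding surface apparently releases chondrocytes onto implants.

I'll reslice the stacks vertically and, blinded, pair each count with a grade for the whole articular surface, from 0 (smooth) to 3 (completely lost), confirmed by histology. With one summary per disc, I'll compare doses both unadjusted and at similar erosion and time, an unvalidated check that needs overlapping grades. Extra cells without extra erosion would better support recruitment, though proliferation could contribute. Findings differ between laboratories, so I'll first plot our counts against grade.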